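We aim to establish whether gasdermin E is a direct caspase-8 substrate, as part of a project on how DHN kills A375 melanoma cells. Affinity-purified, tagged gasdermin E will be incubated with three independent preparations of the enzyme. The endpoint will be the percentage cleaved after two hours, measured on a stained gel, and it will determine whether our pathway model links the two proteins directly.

DHN acidifies A375 cells, so neutral buffer alone would misrepresent the conditions of interest. Caspase-8 cleaves gasdermin E poorly in standard buffer and markedly better at pH 6.5.

Each preparation will therefore be tested at pH 6.5 as the primary condition and pH 7.4 as the reference, using 2 µM substrate with and without 100 nM enzyme. Paired reactions will share a gel. Enzyme-dependent cleavage at pH 6.5, abolished both by a caspase inhibitor and by the D270A mutation, will be reported as direct cleavage at that pH, however faint the reference band.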